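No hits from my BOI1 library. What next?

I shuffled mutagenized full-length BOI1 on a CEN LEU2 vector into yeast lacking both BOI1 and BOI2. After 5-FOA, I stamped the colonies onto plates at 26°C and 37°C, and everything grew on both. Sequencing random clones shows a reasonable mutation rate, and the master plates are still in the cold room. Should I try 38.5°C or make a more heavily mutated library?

Restamp those masters at 35°C, alongside 26°C and 37°C. Some full-length boi1 mutants stop growing at 35°C but recover at 37°C, so you may already have hits that a hotter plate could also miss. The suspected reason is that extra heat raises PI(4,5)P2, which helps a weakened PH domain. Check the shelves with a thermometer, score after two days, and keep colonies that grow at 26°C but fail at 35°C, whatever happens at 37°C. Confirm them by serial dilution. Stay with your CEN vector, because integration has failed to yield these alleles.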